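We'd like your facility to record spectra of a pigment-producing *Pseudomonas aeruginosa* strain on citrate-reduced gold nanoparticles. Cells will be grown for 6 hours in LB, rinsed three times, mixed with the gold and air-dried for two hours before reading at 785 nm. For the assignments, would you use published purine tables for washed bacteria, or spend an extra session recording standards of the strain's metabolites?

Those tables assume that rinsing settles which molecules are present, but your cells face a lethal treatment afterwards. Cells damaged at that stage probably spill their contents into an otherwise clean sample, including products that they would normally secrete.

Two hours of drying could therefore put pyocyanin on your gold. Working from purine tables alone, we might force its bands onto nucleobases and misname the main contributor.

With silver colloid, pyocyanin can dominate washed, dried cells at about 6 hours, apparently through such release, although it barely registers at 3 hours or at 24, when the broth is blue-green. Drying kills cells with or without silver, so I suspect the same on gold, but that needs testing.

Please take the extra session. We'll record pyocyanin, adenine, guanine and uracil on your particles and compare whole patterns. Send 3-, 6- and 24-hour harvests at optical density 0.3, with their filtered final washes. We'll also read supernatant from an undried cell and gold mixture. Pigment bands confined to the dried cells would support release during drying.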